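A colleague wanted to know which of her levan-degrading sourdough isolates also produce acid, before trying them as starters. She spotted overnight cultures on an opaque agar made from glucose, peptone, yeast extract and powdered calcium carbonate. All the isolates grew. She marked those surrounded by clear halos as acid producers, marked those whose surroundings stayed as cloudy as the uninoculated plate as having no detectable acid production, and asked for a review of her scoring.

Score the clear halos against the uninoculated plate, exactly as she has done. The medium is opaque because it holds suspended chalk. Acid spreading from a colony dissolves that chalk, so clearing is the appropriate sign of a positive.

With levan-degrading strains, there is an occasion when scoring only clear zones can mislead. On agar containing high-molecular-weight levan, partial cleavage by an endo-levanase can increase turbidity, and a cloudy halo then deserves chromatography of agar plugs. Her recipe contains glucose and chalk, with no levan. Whatever levanases these isolates make have no levan to act on here, and the remaining cloudiness is simply undissolved carbonate.

Her scoring therefore stands. Her wording for the negatives is also suitably cautious, since a little acid may dissolve too little chalk to see. She can take the halo-forming isolates into the usual starter tests and follow the pH of the dough to find out how quickly each one acidifies it.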